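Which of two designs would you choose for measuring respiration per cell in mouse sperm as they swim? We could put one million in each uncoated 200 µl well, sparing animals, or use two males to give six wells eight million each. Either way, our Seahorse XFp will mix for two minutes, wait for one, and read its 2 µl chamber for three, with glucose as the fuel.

The obvious objection to eight million is hypoxia, but with your mixing and waiting periods, oxygen recovers fully between readings at that density. What decides the matter is the small fraction of the suspension being sampled. A probe gets no signal from cells beyond its reach, so a number that suffices when they are gathered beneath it can be inadequate once they disperse.

One million is a load for attached sperm. Unattached, it puts only 10,000 in your chamber, and you risk spending animals on readings too weak to interpret. Eight million puts 80,000 there.

Take the second design, which gives stable basal rates for roughly 50 minutes without attachment. Drop the first two cycles and average the next four, checking that raw oxygen climbs back each time. Finally, mix each well and count 10 µl. Divide the rate by sperm per µl × 2 µl, because using the whole well's count would make it about 100-fold too low.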